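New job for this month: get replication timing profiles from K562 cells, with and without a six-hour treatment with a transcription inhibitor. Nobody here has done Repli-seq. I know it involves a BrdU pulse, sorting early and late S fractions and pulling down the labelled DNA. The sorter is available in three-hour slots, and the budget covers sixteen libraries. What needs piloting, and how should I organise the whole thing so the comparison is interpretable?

I'd spend the sixteen libraries on four independent replicates, each with vehicle and inhibitor, sorted into early and late S. Pilot by qPCR.

1. In week one, find a dose that suppresses EU incorporation while preserving viability and DNA synthesis at six hours. Substantially altered S-phase profiles would confound the comparison, but a profile can also look normal if all phases slow together. To check whether your drug does this, pulse spare cultures with 10 µM EdU for 20 minutes, wash, then add inhibitor or vehicle and compare the labelled cells' gain in DNA content at three and six hours.
2. Label about ten million cells with 100 µM BrdU for the final two hours of treatment, protected from light. Fix in 75% ethanol and store at minus 20°C, which frees you from the sorter's schedule.
3. In week two, time a practice sort using propidium iodide and RNase. Exclude doublets, split S phase in half and collect at least 40,000 cells per fraction, plus spares.
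4. Pilot the pulldown with a no-BrdU control, checking that alpha-globin is early and a published K562 late region is late. Avoid beta-globin as your late control, since it replicates early in K562.
5. In weeks three and four, sort each treated and control pair in one slot with matched gates. Shear, ligate adapters, denature, immunoprecipitate and amplify.
6. Sequence everything together, aiming for ten million mapped reads each. Compare log2 early/late ratios in 50 kb bins against replicate variation and published K562 profiles.

Six hours is shorter than S phase, so a null result won't exclude effects on timing establishment in G1. Testing that needs synchronised cells treated through G1.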